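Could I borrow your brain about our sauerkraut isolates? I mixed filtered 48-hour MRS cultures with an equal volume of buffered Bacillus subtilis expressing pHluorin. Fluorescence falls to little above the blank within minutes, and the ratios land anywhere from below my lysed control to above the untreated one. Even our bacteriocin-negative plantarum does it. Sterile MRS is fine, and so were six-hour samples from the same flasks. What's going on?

It's almost certainly lactic acid. After 48 hours in MRS, these cultures are often near pH 3.8, enough to overwhelm your buffer. The acid enters even intact cells and can dim pHluorin and erase its two excitation peaks, so your ratios can mislead in either direction. Sterile MRS and six-hour samples contain too little to do this, whereas your negative plantarum makes plenty.

1. Confirm it by measuring the pH of a 1:1 mix of supernatant and buffer.
2. Adjust the supernatants to your assay buffer's pH with NaOH, using 5 M to limit dilution.
3. Test twofold dilutions to 1:32, since concentrated lactate may still disturb internal pH.
4. Include adjusted plantarum supernatant with and without nisin. Alone it should resemble sterile MRS, and with nisin it should give the full ratio drop.
5. Subtract matching cell-free blanks from each channel, and reject wells near background before calculating ratios.
6. Excite at 400, 440 and 480 nm. Trust the ratio only if the 440 reading is below the mean of the other two, confirming the trough between the peaks. Otherwise, recheck the pH and retest. Verify this rule in your strain with excitation scans of raw and adjusted controls.

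If the negative still responds, dilute further or regrow in MRS with 0.2 to 0.5% glucose. Try harvesting at 16 to 24 hours too, as bacteriocin activity often peaks around early stationary phase. Your fallback is well diffusion with neutralised, catalase-treated supernatants, where loss of a halo after proteinase K points to a bacteriocin.

Keep all the isolates for now, because the acid would have hidden any real producers.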